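A Western blot band can stay equally dark after a drug has worked. If the antibody recognises a protein carrying either one phosphate or two, removing one merely moves the protein between detected forms. The loss and gain offset each other.

In mouse cortex, neurons well driven by whisker touch roughly add their responses to touch and light stimulation, while others fall short, for reasons unknown. One correction for all cells misrepresents both groups. These cases share their arithmetic: a pooled figure erases differences among its parts.

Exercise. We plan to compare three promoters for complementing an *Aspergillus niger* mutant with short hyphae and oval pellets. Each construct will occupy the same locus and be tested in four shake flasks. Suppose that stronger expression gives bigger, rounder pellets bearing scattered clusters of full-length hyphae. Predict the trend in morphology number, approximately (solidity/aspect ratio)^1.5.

Solution. The formula joins two quantities that can respond independently, so it reveals only their net effect. Rounding raises the score, as the singly phosphorylated form adds to the band. Clusters of hyphae make the outline ragged, reducing solidity and subtracting from it. If both quantities fall by 12%, nothing changes, and the promoters seem equally ineffective. Unlike the neurons, pellets cannot be sorted to solve this, because both changes occur in each one.

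The score may therefore be flat despite real rescue, with patchy outgrowth cancelling the better aspect ratio. Test for this by graphing every measurement by itself. Order the promoters, as you would inducer doses, by their gaps from the parent in diameter, aspect ratio and pelleted percentage. Count reduced solidity against a construct only after microscopy has distinguished injury from healthy growth or faulty segmentation.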